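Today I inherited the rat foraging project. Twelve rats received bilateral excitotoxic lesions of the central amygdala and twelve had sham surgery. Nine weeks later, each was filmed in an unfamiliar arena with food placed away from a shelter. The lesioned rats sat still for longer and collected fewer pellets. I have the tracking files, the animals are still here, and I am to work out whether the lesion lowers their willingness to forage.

Before calling this reluctance, I need to check for seizures. The central amygdala is mostly GABAergic, and losing those neurons can make mice epileptic within one to two months, with new surroundings apparently provoking attacks. That evidence is thin and may not extend to rats, but my tracker would score seizures and postictal suppression as sitting still. I will record synchronized video and EEG in both groups at home, through transfer and during foraging in a new arena. Then I will compare the groups with and without the ictal and postictal periods.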